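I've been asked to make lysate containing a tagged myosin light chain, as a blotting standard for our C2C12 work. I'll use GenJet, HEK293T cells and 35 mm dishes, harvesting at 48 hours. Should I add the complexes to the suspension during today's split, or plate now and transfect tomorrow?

The first option asks freshly detached cells to get straight to work, and recent handling can depress performance. Newly cut pancreatic slices, for instance, release less insulin in response to glucose than rested ones, probably because cutting stresses them.

For C2C12 myotubes, that would decide it. GenJet transfection in suspension leaves few myotubes and little protein, probably because stressed cells fuse badly. I'd transfect an attached, 95% confluent layer, barely covered with serum-free medium, and differentiate it 3.5 hours later.

But that loss matters when the product depends on differentiation. My host is HEK293T, which only has to settle and express the plasmid, and transfecting this line while plating it is long-established practice. Waiting would cost a day to protect a fusion step that I don't have. I'll add the complexes during today's split and harvest at 48 hours.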